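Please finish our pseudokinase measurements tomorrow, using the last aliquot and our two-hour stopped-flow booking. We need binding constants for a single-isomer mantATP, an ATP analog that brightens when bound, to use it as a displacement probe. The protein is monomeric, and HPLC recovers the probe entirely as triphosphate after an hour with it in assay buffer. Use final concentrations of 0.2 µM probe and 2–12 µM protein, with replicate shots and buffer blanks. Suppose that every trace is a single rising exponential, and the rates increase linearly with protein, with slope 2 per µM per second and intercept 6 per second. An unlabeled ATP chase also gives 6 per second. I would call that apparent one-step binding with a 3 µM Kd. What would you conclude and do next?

Your probe enters the mixer as one isomer and meets a monomeric protein, so mixed probe species and oligomer exchange are unlikely complications. A pseudokinase could retain some activity or carry a contaminating ATPase, but the probe survives an hour with this preparation, and each trace lasts under a second. Hydrolysis can be dropped.

After mixing, protein exceeds probe at least tenfold. At the lowest concentration, about 0.08 µM of the 2 µM protein becomes occupied, so depletion is too small to matter. The predicted rates run from 10 to 30 per second, with half-times of roughly 70 to 23 milliseconds, comfortably beyond an ordinary dead time. Probe concentration stays fixed, so its absorbance does not change across the series, and constant protein scatter shifts a trace without changing its rate.

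The intercept is an extrapolation and could have been misleading on its own. In the chase, however, departing probe is replaced by ATP, giving a separate measurement of dissociation, and that also comes to 6 per second. This argues against the brightening being mere sticking of the dye somewhere ATP cannot compete. Dividing 6 by 2 gives 3 µM, and your series spans about 40% to 80% of probe bound, so it brackets that value.

A fast conformational step could remain hidden, but nothing here calls for one, and your word “apparent” allows for it. The slope also rests on the nominal concentration of binding-competent protein, as is usual with protein in excess. Nothing you describe suggests a damaged preparation that would justify spending the last aliquot on that question. The mant group may contribute to affinity, but the labelled probe's own constant is exactly what displacement calculations need.

With those results I would confidently conclude apparent one-step binding, with an association constant of 2 per µM per second, a dissociation rate of 6 per second and a Kd of 3 µM. I would run the series and chase tomorrow as planned, report the fitted uncertainties, and adopt the probe for displacement measurements.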